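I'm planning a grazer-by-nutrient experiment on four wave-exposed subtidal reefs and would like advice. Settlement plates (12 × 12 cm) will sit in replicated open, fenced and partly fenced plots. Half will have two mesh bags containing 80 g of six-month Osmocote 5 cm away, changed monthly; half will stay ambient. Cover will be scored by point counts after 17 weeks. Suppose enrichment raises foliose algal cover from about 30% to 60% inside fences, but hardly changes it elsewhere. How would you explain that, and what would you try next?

Osmocote releases nutrients gradually through a resin coating, at a rate governed mainly by temperature. A six-month formulation changed monthly should keep supplying them, even if immersion shortens its life, and plates 5 cm away sit where concentrations are highest. Fences exclude large grazers such as urchins and snails, while partial fences reproduce much of the structure but let them in.

On exposed reefs, it is natural to ask whether waves wash the fertiliser away before algae can use it. But that would leave enriched and ambient plates alike inside the fences too, and yours differ by 30 percentage points. An effective dose is evidently arriving. Nor is shelter from the mesh a likely explanation, since partly fenced plots share much of that shelter and show little response.

I would conclude that nutrients limit foliose algae, and that grazers remove the extra growth wherever they have access. Enrichment then increases cover only when grazing is reduced. Test this as the grazer-by-nutrient interaction, with plots as replicates and reef included in the model.

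Next, I would find out how grazers keep pace. Count them and measure feeding in enriched and ambient plots to see whether they gather there or each eat more. Then open half the fences over established algae, which would show whether they can remove grown plants or only suppress recruits. Crossing enrichment with several grazer densities would reveal how much grazing is needed to hold cover down.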